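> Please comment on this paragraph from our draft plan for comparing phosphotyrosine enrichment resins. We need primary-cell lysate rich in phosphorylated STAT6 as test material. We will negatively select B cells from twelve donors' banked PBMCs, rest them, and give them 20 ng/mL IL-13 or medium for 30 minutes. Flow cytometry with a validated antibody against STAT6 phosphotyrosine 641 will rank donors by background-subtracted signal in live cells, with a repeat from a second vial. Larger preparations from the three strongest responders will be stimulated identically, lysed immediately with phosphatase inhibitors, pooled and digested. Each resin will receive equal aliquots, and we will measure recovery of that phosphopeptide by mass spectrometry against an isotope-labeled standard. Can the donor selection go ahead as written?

Start with whether these cells can respond at all. IL-13 needs IL-4 receptor alpha paired with IL-13 receptor alpha 1, which not every lymphocyte carries. From general immunology, human B cells, particularly naive ones, do express it and phosphorylate STAT6 in response. The doubt one would have with mouse B cells or resting T cells therefore falls away, and 20 ng/mL for 30 minutes is a reasonable stimulus.

Next, what could distinguish a high-ranking donor besides stronger signaling? The donor might have more naive B cells, more STAT6 per cell, or cells that tolerate freezing better. Those would complicate a claim about donor biology, but you only need material rich in the phosphoprotein, and any reproducible reason for that richness serves you. The second vial checks whether a high value was just a fortunate thaw. A few contaminating monocytes would contribute the same phosphopeptide.

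Could the screen reward something that fails to carry into the lysate? Subtracting background removes most autofluorescence and nonspecific staining, and the antibody is validated for the very site you will measure. Flow excludes dead cells whereas lysis includes them, so the bulk material could be somewhat more dilute than the ranking suggests. That would affect yield without favoring a resin. Selecting the top three may also slightly overstate their next response, but you are not reporting that response. Identical stimulation and immediate lysis with inhibitors address the main opportunity for losing the signal during scale-up.

Finally, can any donor difference reach the resin comparison? You pool and digest before dividing, so every resin sees the same target concentration and the same competing peptides. Recovery is then measured against a labeled standard, independently of the flow signal. Even an imperfect ranking would only give you a somewhat less rich common starting material.

I am confident that the selection suits its purpose, since none of these differences plausibly changes which resin performs best. Yes, it can go ahead as written.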